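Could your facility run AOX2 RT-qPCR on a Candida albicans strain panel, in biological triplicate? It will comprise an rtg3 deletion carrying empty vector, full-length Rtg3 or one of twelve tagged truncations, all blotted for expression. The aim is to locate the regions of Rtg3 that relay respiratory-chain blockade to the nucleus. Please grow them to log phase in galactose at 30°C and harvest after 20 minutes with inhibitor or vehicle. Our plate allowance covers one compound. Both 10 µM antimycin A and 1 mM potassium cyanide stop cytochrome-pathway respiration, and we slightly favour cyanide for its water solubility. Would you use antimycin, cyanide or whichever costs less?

Suppose the panel gives a tidy map, with full-length Rtg3 restoring AOX2 induction and certain truncations failing. What else could produce that? An unstable fragment could, but the blots cover expression. Altered basal transcription would show in the vehicle samples, and twenty minutes leaves little room for growth differences. A fragment might also lack DNA binding or dimerization, although that limits interpretation equally with either compound.

Now suppose every strain induces AOX2, including the empty vector. Would that mean Rtg3 does not relay respiratory blockade? It could instead mean that the compound reached the promoter by a second route, and here the inhibitors stop being interchangeable.

Antimycin binds a specific site in complex III. Cyanide inhibits complex IV, but at millimolar concentration it also attacks other haem and metal enzymes and reacts with carbonyl metabolites and disulfides. Alternative oxidase is a defence against such poisons, so its promoter could plausibly respond to that chemical stress independently of Rtg3. I cannot be sure it would, but even a partial bypass would compress the gap between empty vector and full-length protein, and all twelve truncations must be ranked within that gap. Inactive fragments could look functional despite perfect blots and tight replicates.

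What if nothing induces? Galactose avoids strong glucose repression, and twenty minutes is reasonable for a transcriptional response. Cyanide, however, is almost entirely volatile HCN at culture pH, which makes its dose less dependable in aerated cultures.

Does water solubility compensate? Hardly, since antimycin at 10 µM needs only about 0.1% ethanol, which the vehicle control matches. Antimycin does generate superoxide, but that arises from the blocked chain itself and belongs to the signal under study. Any price difference is trivial beside 84 RNA preparations.

I would use 10 µM antimycin A, processing the empty-vector and full-length samples first. If induction clearly depends on Rtg3, we would run the truncations. If the two respond alike, we would keep the remaining plates and revisit the induction conditions, because there would be no difference to map.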